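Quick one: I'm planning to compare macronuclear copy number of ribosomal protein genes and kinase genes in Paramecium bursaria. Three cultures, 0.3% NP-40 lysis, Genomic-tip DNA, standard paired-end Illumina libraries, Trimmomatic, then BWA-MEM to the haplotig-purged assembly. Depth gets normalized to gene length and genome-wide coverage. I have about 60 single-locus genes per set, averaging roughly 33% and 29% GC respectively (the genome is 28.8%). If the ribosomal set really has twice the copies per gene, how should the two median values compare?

If I imagine getting the wrong ratio while all three cultures agree beautifully, the cause must be something they share. My first suspect is library PCR, which tends to under-represent AT-rich fragments and could favour the ribosomal genes in every replicate. Dividing by genome-wide coverage wouldn't remove that. But the sets differ by only four GC points, and neither is at the extreme where dropout becomes severe. I'd roughly expect a 5–20% effect, whereas creating or erasing a doubling needs a twofold bias. Plotting depth against GC in windows along the same contigs would give me an idea of its size.

Next I wonder about mapping. Paralogues could share reads, and uncollapsed haplotypes could halve a gene's apparent depth. With single-locus genes and a purged assembly, though, I'd expect only a few such cases, and shifting a median of 60 genes substantially would take many.

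Finally, ribosomal protein genes are short. If I counted every read touching a gene and divided by length, overhanging reads would inflate them: with 150-base reads, by roughly 30% for a 500-base gene against 10% for a 1,500-base one. That is also well short of twofold, and using mean per-base depth avoids it.

So I'd expect the ribosomal median to be about twice the kinase median, perhaps slightly more because of GC bias. If the kinases sit near the genome average, that means normalized values of about 2 and 1. The genome-wide denominator cancels in the ratio, and your plan should show the difference clearly.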